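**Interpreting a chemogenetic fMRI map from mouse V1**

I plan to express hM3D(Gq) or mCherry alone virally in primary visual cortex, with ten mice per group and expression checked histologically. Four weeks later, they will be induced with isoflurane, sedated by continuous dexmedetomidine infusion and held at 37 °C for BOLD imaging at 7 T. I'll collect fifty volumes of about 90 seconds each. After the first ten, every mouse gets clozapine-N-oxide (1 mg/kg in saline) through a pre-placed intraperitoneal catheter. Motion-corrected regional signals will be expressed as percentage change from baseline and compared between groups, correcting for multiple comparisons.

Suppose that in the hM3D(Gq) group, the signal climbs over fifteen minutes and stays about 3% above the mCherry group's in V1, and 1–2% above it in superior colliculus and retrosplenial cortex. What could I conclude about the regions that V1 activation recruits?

The first thing to consider is whether the injection could produce this pattern. Fluid entering the peritoneum can briefly change arousal, breathing and blood pressure, all of which affect BOLD. But your catheter is already placed, the mice are sedated, and both groups receive the same injection. To explain your result, that stimulus would have to act much more strongly in the hM3D(Gq) mice, build over fifteen minutes and persist preferentially in visual circuitry. That is very unlikely, whereas the time course fits systemic drug reaching the receptor. The mCherry comparison likewise accounts for scanner drift, sedation and off-target effects of clozapine-N-oxide or the clozapine formed from it.

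A more local concern is that retrosplenial cortex lies close to V1, so viral spread or signal from shared veins could resemble recruitment. Substantial expression in retrosplenial cell bodies would change the interpretation, but your histology will show that, and labelled axons there are simply expected. Some blurring at the border is plausible, though it would hardly account for a regional response a third to two thirds the size of V1's. Superior colliculus is a separate structure and a well-established V1 target, so a response there makes good anatomical sense.

Provided the differences survive your correction and transduced cell bodies are confined to V1, you can conclude that chemogenetic activation of V1 recruits superior colliculus and retrosplenial cortex, as measured by BOLD under dexmedetomidine. The result agrees with V1's known projections, although 90-second volumes cannot distinguish direct from relayed recruitment, and BOLD may reflect synaptic input as well as local firing. Regions without a detectable change could still be engaged more weakly or in awake animals.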